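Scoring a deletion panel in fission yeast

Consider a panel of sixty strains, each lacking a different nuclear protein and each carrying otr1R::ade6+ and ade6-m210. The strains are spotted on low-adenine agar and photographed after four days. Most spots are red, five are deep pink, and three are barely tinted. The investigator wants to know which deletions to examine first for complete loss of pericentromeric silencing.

Begin with the three barely tinted strains. Ranking by paleness goes wrong in an ade6-DN/N background, because clr4∆ is pink there and whiter growth can reflect chaperone, transcription or pigment defects. This panel carries ade6-m210, with which clr4∆ is close to white, so the conventional ranking applies. Spot the three again alongside the parent and an ade6-m210 clr4∆ control, then confirm desilencing by RT-qPCR of the reporter. Agreement among laboratories on these colors is incomplete, so use the control to verify the shade locally.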